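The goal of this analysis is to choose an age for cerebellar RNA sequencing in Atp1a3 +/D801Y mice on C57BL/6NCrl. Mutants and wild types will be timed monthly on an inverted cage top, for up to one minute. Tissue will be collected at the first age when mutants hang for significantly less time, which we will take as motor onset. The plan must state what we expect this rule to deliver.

The rule may never trigger, even in impaired animals. This line can hang from a grid about as long as wild types while falling much sooner from a thin rod.

Each session will therefore include video scoring of grid movement, hind paw hooking and tail wrapping. The same mice, rested and in balanced order, will get three trials of up to 60 seconds on a 3 mm metal rod spanning 36 inches between posts, 24 inches above padding. Reaching a post is a success. We will collect tissue when mutants first fall clearly sooner on either task, calling this the first detected motor deficit without assuming weakness.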